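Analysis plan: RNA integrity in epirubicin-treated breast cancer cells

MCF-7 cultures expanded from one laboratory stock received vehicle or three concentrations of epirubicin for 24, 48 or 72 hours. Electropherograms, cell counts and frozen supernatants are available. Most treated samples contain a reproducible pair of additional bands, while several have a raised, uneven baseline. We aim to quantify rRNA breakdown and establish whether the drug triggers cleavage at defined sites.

The conventional analysis would measure the paired bands and reject smeared traces as mishandled. That could discard the true drug response, which is typically diffuse in clean cells, while retaining a pattern that Mycoplasma can produce. Agreement among cultures of common ancestry offers no protection.

Mycoplasma PCR on the saved supernatants will therefore precede any interpretation, even if vehicle traces are intact. A positive result will trigger a repeat in verified clean cells. Replacement of the pair by diffuse signal will implicate infection, and cleavage sites will be mapped only if the pair occurs in clean cultures.

For clean material, we will calculate:

RNA disruption index = total abnormal peak area / (28S area + 18S area).

Integration will use fixed boundaries and include diffuse signal between the main peaks and below 18S. Values will be normalized to matched vehicle controls. Doses should leave more than about 5 ng/µL of RNA, and unscorable samples will be reported, since omitting them understates the effect.

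Death will be assessed separately through counts below starting numbers, failed drug-free regrowth and increased sub-G1 DNA.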